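Galectin-8 staining is meant to count damaged membranes inside cells, since the protein gathers at the breaks. I read that in macrophages the calcium chelator BAPTA-AM stops it gathering, probably by suppressing local calcium signals, so damaged compartments look protected.

Likewise, neuroscientists gauge vesicle refilling from the currents evoked by two sucrose pulses. Sucrose can raise the resistance between pipette and cell, shrinking the second current. Both treatments alter the means of measurement.

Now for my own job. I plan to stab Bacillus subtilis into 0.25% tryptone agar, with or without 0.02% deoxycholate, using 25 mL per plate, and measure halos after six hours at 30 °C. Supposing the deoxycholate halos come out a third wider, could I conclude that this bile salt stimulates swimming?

My additive also touches what does the measuring, so it could move the reading without changing the behaviour. Swimming corresponds to damage or refilling, and the gel to galectin recruitment or the pipette connection. A weaker gel would probably let cells advance faster, and I would credit their flagella.

Bile salts can soften 0.3% LB agar even at 0.1%, though the evidence is qualitative and from one preparation. For my recipe that is only a suspicion, but it limits my claim to wider spreading, cause unresolved. I'll compare how far identical beads sink in uninoculated gels at 30 °C, and add agar to the deoxycholate plates if they are softer. Pre-exposing cells for plain plates would avoid the problem, but could miss a response that fades. So I'll rely most on filming cells kept in broth with and without deoxycholate, comparing speed and motile fraction.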